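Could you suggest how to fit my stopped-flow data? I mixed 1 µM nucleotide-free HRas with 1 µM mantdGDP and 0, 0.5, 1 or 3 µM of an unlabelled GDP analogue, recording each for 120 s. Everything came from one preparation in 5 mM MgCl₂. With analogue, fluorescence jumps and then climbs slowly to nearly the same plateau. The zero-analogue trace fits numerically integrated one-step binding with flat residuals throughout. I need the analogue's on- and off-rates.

The usual approach is to fit two competing binding reactions, and its weakness is that it credits any extra slow rise to the competitor. That matters when some nucleotide-free protein must slowly convert from a non-binding state, which would show as a rise beyond one-step binding even with probe alone. Your zero-analogue trace covers the full 120 s, uses the same preparation and shows no such rise. The usual model is therefore appropriate.

1. Enter R + M ⇌ RM and R + C ⇌ RC, where R is HRas, M is probe and C is analogue.
2. Fix the probe's off-rate near 10⁻⁴ s⁻¹, because these recordings cannot determine it. Start both on-rates at 5 µM⁻¹ s⁻¹.
3. Fit all four traces together by numerical integration, sharing the constants and using signal = offset + scale × [RM].
4. Check that one parameter set describes every concentration, then calculate Kd = koff,C/kon,C.

You can read the slow climb as analogue leaving and probe replacing it. No protein conversion step is needed.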